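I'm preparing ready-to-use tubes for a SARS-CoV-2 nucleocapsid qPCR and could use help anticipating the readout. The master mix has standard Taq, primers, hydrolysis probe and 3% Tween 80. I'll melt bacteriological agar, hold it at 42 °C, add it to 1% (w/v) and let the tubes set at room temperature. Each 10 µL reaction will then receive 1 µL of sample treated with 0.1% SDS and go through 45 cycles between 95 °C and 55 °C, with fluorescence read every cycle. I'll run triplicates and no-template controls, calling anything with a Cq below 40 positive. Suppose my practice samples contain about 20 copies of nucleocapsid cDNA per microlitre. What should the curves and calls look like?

Let's begin with the template. We add about 20 copies per tube, so almost no tubes will be empty by chance. In a clean, efficient reaction, we would expect a Cq of roughly 33 to 36, comfortably inside the cutoff.

Now we follow the SDS. It is diluted to about 0.01%, which could inhibit Taq on its own. But we have 3% Tween 80, a roughly 300-fold excess by weight, to take it up into mixed micelles. That should protect the enzyme.

Then we come to the gel. It will melt at 95 °C and stay liquid at 55 °C, so diffusion and optical reading should be manageable. The trouble is its composition. Bacteriological agar contains agaropectin, a sulfated, acidic polysaccharide that is largely removed when agarose is purified. Such polyanions inhibit Taq, probably by competing with DNA for the enzyme, and can also bind magnesium. Is there enough to matter? At 1%, we have about 100 µg of agar per reaction, with the charged fraction at roughly milligrams per millilitre. Even a trace of agar carried over from a plate can impair PCR, and we cannot count on Tween to neutralise this much. We also have little margin, since dropping from twofold to 1.7-fold amplification per cycle would move a Cq of 34 to roughly 44.

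So we should expect mostly flat curves, perhaps with a few weak, late rises, and false-negative calls on the practice samples. The no-template controls will also be flat, so they won't reveal the failure. Severity will vary with the agar lot, but we should replace it with molecular-biology-grade, low-melting agarose, which also stays liquid at 42 °C. We then compare the same 20-copy sample in gel-free, agarose and agar mixes, with an internal amplification control. The first two should give sigmoidal curves in roughly the mid-thirties and positive calls.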